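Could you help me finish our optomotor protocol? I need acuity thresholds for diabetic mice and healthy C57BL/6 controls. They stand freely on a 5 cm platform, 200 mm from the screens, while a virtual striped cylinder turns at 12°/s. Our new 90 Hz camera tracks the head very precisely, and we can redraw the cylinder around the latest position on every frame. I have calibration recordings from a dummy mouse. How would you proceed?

Your most important change is to make the cylinder follow more slowly than your hardware allows. Moving its center stretches the stripes on one side and compresses those opposite. A mouse can react to a fast stretch as though something were rushing toward it. It recoils, the cylinder chases it, and it recoils again. Precise tracking does not prevent this cycle, which could depress your thresholds by an unknown amount.

1. Calculate the center from head position p as c[t] = (p[t] + ... + p[t−N+1])/N. Begin with N = 60, about 0.7 seconds, and load the buffer with the first valid position. Avoid dead zones and speed-adaptive filters, which let abrupt movements through.

2. Apply this only to the center. Stripe rotation and the head angles you score must bypass it.

3. Tune on live animals, because your dummy cannot be startled. Record head and center positions, and look for sharp movements that follow a shift and cause another. Raise N gradually until those episodes end, then lock it for both groups. Spend your effort here, since the cycle is known only from limited observation and 60 frames is just a starting guess.

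4. Estimate the spatial frequency error as head-to-center offset divided by screen distance. For you, 10 mm costs up to roughly 5%, fading as the mouse settles. Your small platform limits such offsets.

5. Score the fraction of frames with head velocity within 9°/s of the stimulus. Subtract chance, found by scoring stationary-grating trials against the same velocity trace.

6. Fit a logistic to the descending side of the spatial frequency curve and report its half-maximum as acuity. Your controls should peak around 0.2 cycles/degree and reach threshold around 0.4.

7. Look for agitation again whenever the software, frame rate or latency changes.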